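Gaussian process fitting is meant to draw a smooth free energy curve through noisy simulation data. I read that pinning its noise to the measured sampling error leaves no room for model mismatch, so the curve turns wiggly to compensate. More generally, a locked setting exports its mistake to an unlocked one.

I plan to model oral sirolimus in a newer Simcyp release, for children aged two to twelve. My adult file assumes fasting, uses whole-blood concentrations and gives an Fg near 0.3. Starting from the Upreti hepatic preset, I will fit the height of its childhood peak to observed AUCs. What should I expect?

I would be letting one term move while another, acting on the same output, stays locked, so the moving term must explain both. Intestinal maturation corresponds to the pinned noise, and my liver peak to the wiggles. If gut activity is set too low, I should expect an exaggerated peak.

In v20, Upreti brings no intestinal ontogeny, while Salem brings a maturing curve, and default Upreti can overpredict tacrolimus exposure. Findings vary between laboratories, and my drug and release differ, so this is only a suspicion. I will record the intestinal settings after selecting each preset, then refit with maturing, flat and Upreti gut curves entered by hand. If the peak shifts substantially, I will report that my oral data cannot determine it.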